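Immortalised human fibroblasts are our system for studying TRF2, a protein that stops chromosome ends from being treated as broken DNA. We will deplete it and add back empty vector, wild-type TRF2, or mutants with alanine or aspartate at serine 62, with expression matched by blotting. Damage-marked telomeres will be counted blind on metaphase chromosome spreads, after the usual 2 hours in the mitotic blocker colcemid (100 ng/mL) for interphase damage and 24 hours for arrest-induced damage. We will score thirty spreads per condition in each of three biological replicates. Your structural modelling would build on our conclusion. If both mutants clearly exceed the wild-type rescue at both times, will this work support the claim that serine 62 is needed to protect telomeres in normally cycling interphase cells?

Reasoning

Unequal TRF2 abundance could make a mutant look defective, but expression is matched, and the empty vector and wild-type rescue define the range of the assay under the same depletion. Sampling is also reasonable. Thirty spreads scored blind in each of three replicates can reveal a clear difference, with the replicate as the unit of comparison. Failure of both alanine and aspartate would leave the role of phosphorylation open, since aspartate is an imperfect mimic, but would still fit a requirement for the serine itself.

The harder question is when the damage marks arise. Every scored cell has entered mitosis and spent anywhere up to two hours in colcemid, even in the short treatment. Reading its marks as inherited from interphase assumes that few new ones appear during that time. This is reasonable with wild-type TRF2, because arrest-induced deprotection normally takes several hours to build up. It need not hold for the mutants. If serine 62 helps TRF2 keep telomeres protected during mitosis, mutant telomeres could be sound throughout interphase and then open soon after mitotic entry or arrest. ATM can phosphorylate H2AX within minutes, so two hours leaves ample time to mark them.

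Such a purely mitotic defect would raise mutant counts at both two and 24 hours. A true interphase defect would do the same, because its marks would be carried into mitosis. Agreement between the two times therefore cannot separate these explanations, and structural modelling could end up addressing the wrong cell-cycle state.

That result would support a role for serine 62 in telomere protection as seen in arrested mitotic cells, but would not establish the interphase claim. The ambiguity is definite, although the claim itself may prove true. Before modelling builds on it, count 53BP1 or gamma-H2AX foci at telomeres in interphase nuclei of the same lines grown without colcemid. A clear excess in both mutants over the wild-type rescue there would justify the conclusion.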